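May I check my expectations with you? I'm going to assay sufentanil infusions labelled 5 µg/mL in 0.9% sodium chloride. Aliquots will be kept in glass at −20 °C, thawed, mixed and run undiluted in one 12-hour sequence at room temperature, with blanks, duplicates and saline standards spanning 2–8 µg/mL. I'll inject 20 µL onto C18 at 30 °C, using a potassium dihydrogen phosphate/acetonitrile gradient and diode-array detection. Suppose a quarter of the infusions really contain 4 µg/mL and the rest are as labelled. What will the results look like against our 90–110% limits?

An infusion containing 4 µg/mL is at 80% of label, ten percentage points below the lower limit. Both expected concentrations lie within the saline calibration range.

One concern is degradation while vials await injection, which would make late samples appear underdosed. A correct infusion would have to lose over 10% within 12 hours to fail. Sufentanil has no readily hydrolysed ester and is stable in saline for days at room temperature, so such a loss is very unlikely. Glass storage also limits the sorption seen with some plastics.

Sensitivity deserves a check because sufentanil absorbs UV modestly. However, each injection delivers 80–100 ng, which should be readily quantifiable at about 205–230 nm in this transparent mobile phase and simple matrix. Imprecision of roughly a few percent would not bridge the gap.

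The results should therefore form two distinct groups, regardless of injection order. With standards expressed on the same basis as the label, normally sufentanil base, about three quarters will read near 5 µg/mL, or 100%, and pass. The remaining quarter will read near 4 µg/mL, or 80%, and fail the 90–110% limits.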